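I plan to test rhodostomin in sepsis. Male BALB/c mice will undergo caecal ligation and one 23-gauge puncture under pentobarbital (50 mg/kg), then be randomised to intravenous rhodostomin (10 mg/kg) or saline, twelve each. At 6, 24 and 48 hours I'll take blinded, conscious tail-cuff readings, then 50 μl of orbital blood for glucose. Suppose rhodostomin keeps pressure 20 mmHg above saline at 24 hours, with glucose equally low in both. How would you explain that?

If I imagine this result turning out wrong despite randomisation and blinding, my first suspect is the procedure, since anaesthesia, laparotomy and bleeding can all shift pressure and glucose. But both arms receive them, and pentobarbital has largely worn off by 24 hours. Only one 50 μl sample precedes that pressure reading, roughly 3% of blood volume. Those shared insults are unlikely to open a 20 mmHg gap, although without sham mice I cannot say how much of the low glucose is due to sepsis itself.

The bleeding might not be equal, though. Rhodostomin blocks platelet αIIbβ3, so treated mice could lose more from the wound or orbit. I would check haemostasis carefully, but extra loss would lower their pressure and hide a benefit, so it cannot readily explain this one.

What blinding really cannot see is which mice supply a reading. The sickest may die or have too little tail flow for the cuff. If the treated arm lost its lowest three of twelve, with a standard deviation of roughly 15 mmHg, its mean would rise by only about 6 mmHg. Manufacturing 20 would take heavy, conspicuously lopsided losses, and if saline mice drop out more often, the benefit is understated. I would simply report deaths and failed readings by arm, and warm all mice alike.

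So I would take the result as real attenuation of septic hypotension without correction of hypoglycaemia. The likeliest explanation is that integrin blockade, including αvβ3 on leukocytes and endothelium, reduces inflammatory vasodilation and leakage, perhaps helped by less platelet plugging, though these measurements cannot establish the mechanism. Glucose depends on different things: mice eat little after this surgery, exhaust their liver glycogen within about a day, and have impaired gluconeogenesis in sepsis. Better pressure need not reverse any of that, so the two findings are compatible.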